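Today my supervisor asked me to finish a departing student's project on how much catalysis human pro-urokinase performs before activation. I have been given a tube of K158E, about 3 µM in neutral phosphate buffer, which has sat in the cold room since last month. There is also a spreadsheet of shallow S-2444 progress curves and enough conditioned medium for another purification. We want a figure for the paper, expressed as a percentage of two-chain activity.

I cannot get that figure from the old tube. The substitution stops plasmin, but urokinase itself seems able to cleave after Glu158 and release the normal activating N terminus. Even one percent conversion in the cold would outweigh the few tenths of a percent I am looking for. What matters most is keeping a new batch inhibited until the moment I need it.

1. I will affinity purify, dialyze and immediately store the protein in PBS, pH 7.4, containing 10 mM benzamidine.

2. On each measurement day, I will concentrate one aliquot while it is still inhibited, then run it through size exclusion into plain buffer. Leftover benzamidine would make my answer too low.

3. I will go directly to the reader with 100 nM protein and 50 µM S-2444 at 37 °C, plus a blank and a two-chain standard. Unused protein gets thrown away.

4. Every session needs reducing and nonreducing gels, since full-length two-chain enzyme coelutes with zymogen. Reduced bands around 36 and 24 kDa mean activation. Unreduced bands around 38 and 20 kDa mean clipping at Lys135/Lys136, which does not itself activate.

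5. I will calculate f = v/[kcat × E × S/(KM + S)], with v the blank-corrected rate, E total enzyme and S substrate. My standard supplies the constants, which should be near 8.5 per second and 44 µM.

6. I will plot f against storage time from the first day. A rise beyond replicate error means a new preparation, however clean the gels look. If fresh protein matches the blank, I will report an upper limit.

The case for mutant activation rests on small rate changes and mass spectrometry, and nobody has shown me that benzamidine protects for a month, so that plot matters. To test the cause, I will store uninhibited K158E beside an identically purified, uninhibited catalytic serine-to-alanine mutant, which should stay intact unless a foreign protease is present. Tryptic peptides cut after Glu158 would support cleavage at the mutated site.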